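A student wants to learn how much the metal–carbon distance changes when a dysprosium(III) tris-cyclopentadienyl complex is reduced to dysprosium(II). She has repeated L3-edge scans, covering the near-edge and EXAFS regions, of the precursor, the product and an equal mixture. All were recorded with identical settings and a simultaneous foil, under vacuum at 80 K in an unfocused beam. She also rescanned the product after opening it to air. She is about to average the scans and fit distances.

**Question 1. What must she establish before fitting, and why is the main peak insufficient?**

She must show that the product was divalent in the scans she averages. EXAFS includes every dysprosium atom in the beam, so a small fitted change could reflect either similar structures or an oxidized sample. This Dy(II) is 4f⁹5d¹, and its diffuse 5d electron lowers the white line by only about 0.2–1 eV. Intact and oxidized material thus have almost the same peak position.

**Question 2. How can she decide which scans represent Dy(II)?**

She should look for the faint trivalent shoulder that reduction removes. After aligning on the foil and normalizing, she computes d²μ/dE² for all spectra with a shared grid and smoothing, chosen as the lightest that makes the precursor's shoulder reproducible. The shoulder appears as an additional minimum about 2–3 eV below the precursor's white-line maximum, apart from the minimum of the peak itself.

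The mixture should display this feature at reduced depth, which shows that the data can reveal partial oxidation. Product scans that lack it at comparable noise are predominantly divalent. A shallow minimum signals Dy(III), and comparing early with late scans reveals any ingrowth.

She then checks that the product's maximum, where dμ/dE = 0, falls just below the precursor's and moves to the trivalent position after air exposure. She looks for the shoulder in that last spectrum too, although decomposition products need not have it.

**Question 3. What should she fit, and what may she claim?**

She should average only scans that pass, stopping before any ingrowth, and fit product and precursor consistently. If even the first scan has the minimum, she needs fresh material. She may assign the resulting distance to a predominantly divalent sample. She cannot claim a numerical purity or correct the distance for contamination without a mixture series, because the check has no established detection limit.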